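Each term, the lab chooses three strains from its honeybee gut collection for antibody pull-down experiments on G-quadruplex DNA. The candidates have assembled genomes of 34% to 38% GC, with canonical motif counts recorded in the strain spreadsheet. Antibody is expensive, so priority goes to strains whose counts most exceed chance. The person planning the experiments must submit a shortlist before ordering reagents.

1. Shuffle each genome about 1,000 times within 1-kb blocks, keeping dinucleotides and block order. This retains G-rich patches, whose chance motifs look like enrichment against whole-genome shuffles.

2. Scan both strands identically and rank by log2((observed + 0.5)/(block-shuffled mean + 0.5)). The offsets steady small counts.

3. Shortlist only strains whose counts these shuffles rarely reach, because even a huge genome-wide excess can vanish locally.

4. Check the ranking with 200-bp blocks, since 1 kb is a working choice. Smaller blocks may conceal real signal.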